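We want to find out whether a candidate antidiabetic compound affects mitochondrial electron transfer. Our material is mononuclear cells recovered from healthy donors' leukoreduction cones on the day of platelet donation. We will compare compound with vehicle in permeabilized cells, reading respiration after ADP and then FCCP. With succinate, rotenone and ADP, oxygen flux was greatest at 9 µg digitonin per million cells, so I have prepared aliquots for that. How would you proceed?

Hold off on using 9 µg. Blood mononuclear cells show a two-phase response in that titration, and the top lies at a dose that impairs uncoupled respiration. Your vehicle control would already be inhibited in the very function you are testing.

Calibrate on vehicle-treated cells at no less than 5 million/mL. Put 2, 3, 4, 5 or 6 µg/million cells into separate chambers with pyruvate and malate, and allow about 15 minutes. Add ADP, glutamate and succinate for phosphorylating capacity (P). Skip oligomycin, and step FCCP up carefully for uncoupled capacity (E). Correct both for the rate remaining after rotenone and antimycin A.

Adopt the dose at which the two match while staying high. Below it, incomplete permeabilization holds P down. Above it, E declines and P eventually follows. The suggested range has thin support and may shift for cone cells, so extend it if needed and repeat with another donor.

Then fix the dose, lot and processing delay for both arms. Do not retune treated cells to equalize E and P, because that could erase a real drug effect.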